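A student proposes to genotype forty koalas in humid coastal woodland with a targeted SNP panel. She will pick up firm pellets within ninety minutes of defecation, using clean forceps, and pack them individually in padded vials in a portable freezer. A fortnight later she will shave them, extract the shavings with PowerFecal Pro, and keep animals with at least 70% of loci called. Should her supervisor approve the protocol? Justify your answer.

Model answer: Her protocol takes care to preserve a surface, but assumes that slicing it off later will recover what is on it. Where a scarce target overlies abundant unwanted matter, slices probably sample the target incompletely and carry much of the matter with them. Good preservation then does not ensure good recovery.

Her target is the koala's shed cells, and underneath are plant remains and inhibitors. Although this mechanism has not been demonstrated, the outcome is known: pellets frozen and then shaved typically give calls at only about a third of loci. That is far short of her threshold, so she risks losing most of her forty animals.

The supervisor should ask her to replace shaving with a wash at collection, which gives calls at over four fifths of loci on average. Each pellet goes into a roomy tube containing 800 µL of CD1 lysis buffer, and is shaken enough to wash every side without breaking it. She then discards the pellet, freezes the liquid at −20°C and extracts directly from it. A pilot should settle the shaking routine, judged by missing loci and the fraction of samples passing her threshold, because total DNA also counts microbes and food.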